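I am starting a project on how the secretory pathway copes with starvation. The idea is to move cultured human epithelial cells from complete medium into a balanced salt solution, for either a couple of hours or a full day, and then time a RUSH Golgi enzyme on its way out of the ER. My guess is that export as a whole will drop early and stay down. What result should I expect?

Your reporter may well stay slow without export as a whole doing so. In RPE1 cells starved in EBSS, the RUSH reporter ManII-SBP-GFP is late at both 2 and 24 hours. Ligand-released ss-DsRed and endogenous ERGIC-53 also slow at 2 hours, but are back to about fed rates at 24. With another line, reporter or salt solution, you will need to check whether this holds.

RUSH arrival time includes biotin uptake and unhooking as well as transport. Long starvation might slow that release, or ManII itself might really leave the ER slowly. Adding RUSH cargoes cannot exclude a release effect, because they all start the same way. Here is what I would do.

1. Replace the medium completely with EBSS, leaving single nutrients for later. Prepare fed, 2-hour and 24-hour groups for three assays run side by side.
2. Release the RUSH reporter with 200 nM biotin and time Golgi arrival.
3. Release FKBP-aggregated ss-DsRed with 50 µM SLF and time Golgi arrival. This gives you an independent release mechanism.
4. Follow endogenous SNAP-tagged ERGIC-53 accumulating at new peripheral sites, as a proxy for export that needs no trigger.
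5. Compare each assay with its own fed control. If only RUSH is slow, repeat it with much more biotin in both fed and starved cells. If the gap closes, release was limiting.
6. If the gap persists, put your Golgi enzyme into the SLF system. A delay that follows the enzyme points to a real transport defect, whereas one that stays with RUSH points to the assay.

Steps 3 and 4 matter most, because they can reveal a recovery that your original design would miss. Call export generally impaired only at time points where all three assays slow. Wherever RUSH lags alone, report a delay specific to that cargo or assay.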